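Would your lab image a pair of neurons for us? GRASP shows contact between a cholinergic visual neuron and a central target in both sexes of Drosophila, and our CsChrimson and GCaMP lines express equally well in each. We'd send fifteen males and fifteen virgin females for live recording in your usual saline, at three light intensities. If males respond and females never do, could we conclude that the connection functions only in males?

We'd be glad to. The obvious objection is weaker transgene expression in females, which your matched lines answer.

The harder issue is that you would attribute a difference between two complete circuits to a single link within them. A cell's response depends on the brakes applied to it as well as the drive it receives, so identical links can give a large signal in one setting and none in another. If the female brain inhibits this pathway more strongly on our rig, her target could stay quiet at every intensity. You would then describe a male-specific connection when both sexes have a working one.

Inhibition can hide an anatomically supported connection entirely in a live fly, so we should lift it before you call the female contact nonfunctional. After the saline recording, we would apply 150 µM picrotoxin with 50 µM CGP54626 for 15 minutes, keep the drugs on, and repeat the stimulation while imaging dendrites at the contact. We'd also try 300 µM picrotoxin, which can give a larger signal. A response that emerges would support a pathway suppressed under our conditions, though it wouldn't locate the inhibition, and persistent silence would remain inconclusive.

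These drugs set off spontaneous calcium events even in unconnected neurons, so please add fifteen retinal-free flies of each sex for the same treatment. We'll analyse the sexes separately and accept only stimulus-locked responses absent from those controls.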